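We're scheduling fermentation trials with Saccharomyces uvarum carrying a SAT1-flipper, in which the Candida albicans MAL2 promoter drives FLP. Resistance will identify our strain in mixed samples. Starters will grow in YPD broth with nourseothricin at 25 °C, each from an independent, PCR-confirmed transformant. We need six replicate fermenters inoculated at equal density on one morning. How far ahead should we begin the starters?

Reviewers would first ask whether the replicates are independent, and separate transformants answer that.

Your timetable also depends on an inducible gene doing nothing until asked. Such genes are often merely quiet, and a low output adds up when each event is irreversible. Fly geneticists see repression fail in mosaic larvae, where one nerve fluoresces despite a repressor meant to keep it dark, although the cause there is unknown.

Here the gene that might escape is FLP, whose product removes your marker. Starters could then miss their target density, and any unmarked descendants in the fermenters would make your strain seem scarcer than it is.

In S. cerevisiae the promoter does leak, and strains with this cassette grow poorly in nourseothricin broth, probably for that reason. They do grow on YPD agar with 10 or 75 µg/mL. I can only suspect the same of S. uvarum, so run a pilot before fixing dates. Find a plate dose that stops the parent, then compare a transformant on selective agar and in selective broth. Also plate equal volumes from a pure, drug-free trial fermentation with and without drug, since similar counts are needed to trust the marker.

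If broth growth lags, raise the inocula as patches on selective agar. Allow two to three days for colonies and one to two for patches, adjusting the timing and number of plates to your pilot's yield.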